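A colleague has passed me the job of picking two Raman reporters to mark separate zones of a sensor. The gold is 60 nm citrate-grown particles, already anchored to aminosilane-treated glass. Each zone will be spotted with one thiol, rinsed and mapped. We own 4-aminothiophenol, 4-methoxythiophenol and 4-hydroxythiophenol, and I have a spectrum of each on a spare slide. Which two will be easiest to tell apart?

I should overlay the three slide spectra and choose the pair with the strongest bands that do not overlap. All three substituents are electron donors with negative Hammett constants, which would worry me in a free citrate colloid. There, such thiols remove enough surface charge for the particles to collide and clump, and I would shortlist electron-withdrawing reporters first. These particles are fixed to glass, so there is no dispersion to lose. I will select by spectrum as usual, spot the zones and map them.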